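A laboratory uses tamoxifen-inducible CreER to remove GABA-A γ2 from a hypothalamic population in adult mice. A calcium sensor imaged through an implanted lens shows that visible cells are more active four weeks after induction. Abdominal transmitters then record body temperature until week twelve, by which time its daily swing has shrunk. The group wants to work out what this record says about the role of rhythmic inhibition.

Approximate the population's output as N × r, where N counts living neurons and r is their mean activity. Imaging active cells estimates r, while temperature depends on the product. Sustained disinhibition can raise r at week four yet collapse N by weeks eight to twelve, mimicking a lesion.

Because this is established only narrowly, measure N yourself, using reporter-independent counts and cleaved caspase-3 at four, eight and twelve weeks. To isolate rhythm, preserve N and average inhibition: replace γ2 in adults with a constantly expressed copy, verifying steady, near-normal expression and endpoint survival.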